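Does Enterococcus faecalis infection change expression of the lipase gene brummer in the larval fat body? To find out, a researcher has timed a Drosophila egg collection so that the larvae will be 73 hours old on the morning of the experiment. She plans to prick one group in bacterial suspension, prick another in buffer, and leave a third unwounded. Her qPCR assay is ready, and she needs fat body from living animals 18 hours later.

The measurement requires intact fat body, while infection requires a hole in a pressurized larva. In aqueous liquid, that hole regularly releases fat body and gut, whereas under mineral oil they stay inside. It follows that she should puncture under oil. Bacteria already on the cuticle still infect, so a brief dip beforehand replaces pricking in suspension. Sealing takes time, and cold probably quiets contractions, so every group stays in oil on ice for ten minutes before returning to food. The premise about oil comes from unquantified experience, so she should first score extrusion and next-day survival herself.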